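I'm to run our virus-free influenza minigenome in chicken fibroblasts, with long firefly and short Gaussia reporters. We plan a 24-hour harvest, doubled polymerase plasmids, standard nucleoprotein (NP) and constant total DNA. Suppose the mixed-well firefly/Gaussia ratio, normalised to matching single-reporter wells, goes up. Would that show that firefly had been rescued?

My control is being treated too, and a declining control can pass for an improving sample. I remember that irradiating one side of a mouse ear somehow depletes deep pigment on the other, exaggerating the gain when the sides are compared.

Likewise, weaker firefly in single-reporter wells could fake a rescue. In HEK293T cells, extra polymerase without NP raises this score while cutting expression, especially of the long reporter, probably because NP runs low. Recovery takes both. I can only suspect the same in chicken cells.

To find out, I'll compare baseline, doubled NP, doubled polymerase and both doubled, with reporters apart and together. I'll examine all four readings against baseline, and write "rescued" only if raw firefly increases where both reporters are present.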